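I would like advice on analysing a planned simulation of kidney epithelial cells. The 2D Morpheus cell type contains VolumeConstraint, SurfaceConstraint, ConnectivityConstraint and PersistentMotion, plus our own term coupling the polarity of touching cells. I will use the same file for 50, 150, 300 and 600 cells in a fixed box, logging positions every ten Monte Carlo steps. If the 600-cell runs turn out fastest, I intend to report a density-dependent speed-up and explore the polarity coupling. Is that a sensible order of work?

Your cell type already includes ConnectivityConstraint, and that makes your order of work the right one. A density series needs repeating when its speed-up comes from unconstrained PersistentMotion, since in 2D Morpheus that rise turns into a fall once cells must stay in one piece. Yours must stay in one piece at all four densities, so a speed-up needs no rerun.

Analyse the tracks as usual. Remove the equilibration period, calculate speed from displacements over 50 Monte Carlo steps, which is five of your logging intervals, and plot the mean against cell number. Report persistence alongside it, so that both can be compared with cultured cells.

Then turn to the explanation. Your coupling could align neighbours so that they obstruct each other less. Calculate the mean cosine of the angle between the velocities of touching cells, and see whether it grows along with speed. If the crowded runs are fastest, report that as a result of your model and go straight on to varying the coupling strength.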